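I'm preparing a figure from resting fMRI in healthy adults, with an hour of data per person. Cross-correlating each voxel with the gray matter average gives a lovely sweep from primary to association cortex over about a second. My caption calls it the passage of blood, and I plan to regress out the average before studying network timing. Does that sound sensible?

That sweep most likely reflects slower local hemodynamic responses in association cortex. Arterial arrival differs by only about half a second, and even a synchronous trigger can generate such a pattern. Regression will probably leave it behind, because network signals carry similar delays. Before studying network timing, shift each voxel earlier by its global lag as an approximate correction.

Reports conflict, so verify this yourself. Extract networks with spatial then temporal independent component analysis, map lags against each network's own signal, and correlate those maps with your global map. Agreement supports changing the caption.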